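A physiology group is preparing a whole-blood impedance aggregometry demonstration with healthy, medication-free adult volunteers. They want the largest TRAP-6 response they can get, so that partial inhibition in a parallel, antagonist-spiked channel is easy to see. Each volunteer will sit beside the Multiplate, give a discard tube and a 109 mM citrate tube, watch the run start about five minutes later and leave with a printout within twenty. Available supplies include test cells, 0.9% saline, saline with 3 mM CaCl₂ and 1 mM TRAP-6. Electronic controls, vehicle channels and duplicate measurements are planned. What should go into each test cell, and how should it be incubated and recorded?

Citrate lowers the free calcium that supports platelet aggregation, so the diluent matters when the aim is a large response. Saline with 3 mM CaCl₂ restores some of it. Could it clot the sample? Mixed equally with blood, it adds about 1.5 mM calcium against several millimolar citrate, so the blood should remain anticoagulated during a short run.

The usual recipe, however, comes with another condition. Its expected responses were established on blood rested for about thirty minutes or longer, whereas these samples will be five minutes old. Platelet responsiveness can shift just after collection and anticoagulation, and an early run risks a smaller or less stable signal. The three-minute warming step cannot be assumed to replace that rest.

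Would the controls expose this? Electronic controls test the instrument, while duplicates and vehicle channels share the same young blood and could agree perfectly on a submaximal response. The discard tube reduces contamination from the puncture but does nothing about timing. Still, TRAP-6 is a strong agonist, the donors are healthy, and parallel channels are matched for age. The early response may well suffice, so abandoning the twenty-minute visit without evidence would be premature.

Is more agonist the answer? The standard concentration is already near the top of the response curve, and raising it could overcome a competitive antagonist, hiding the very inhibition they want to show.

Each cell should receive 300 µL of prewarmed calcium saline and 300 µL of gently mixed citrated blood, with antagonist or an equal small volume of vehicle. They should incubate with stirring for three minutes at 37 °C, add 20 µL of 1 mM TRAP-6 to give about 32 µM, and record for six minutes, reporting area under the curve.

Beforehand, they should run blood from two or three donors at five and thirty minutes, holding it at room temperature. If the responses and inhibition are comparable, or better early, the schedule stands. If rested blood is clearly better, they should bleed volunteers half an hour before the demonstration.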